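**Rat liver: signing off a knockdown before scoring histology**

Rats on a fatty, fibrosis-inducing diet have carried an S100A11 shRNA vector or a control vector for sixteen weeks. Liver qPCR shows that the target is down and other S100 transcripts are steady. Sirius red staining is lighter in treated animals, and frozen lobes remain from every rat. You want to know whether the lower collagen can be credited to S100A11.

Blot those frozen lobes for S100A10 and S100A11, using antibodies that distinguish the two. In mice, prolonged S100A11 silencing can remove some S100A10 protein while sparing its transcript, so clean qPCR cannot establish specificity. That evidence is thin and may not extend to rats, but checking is cheap.

Normalize each signal to loading, divide by the control mean, and compare it with mRNA from the same liver.

- **S100A10 protein is preserved.** Proceed with your usual interpretation.
- **Only its protein falls.** Suspect post-transcriptional loss.
- **Its protein and mRNA both fall.** Suspect shRNA cross-targeting or transcriptional regulation.

After either kind of fall, credit the collagen result to the treatment. Losing S100A10 itself reduces fibrosis in mice, so it could enlarge your benefit. It also promotes tumors in fatty liver and could conceal protection against them.

Add rats with S100A10 alone silenced to a similar depth. Labs disagree on whether this raises or lowers liver fat, so determine the direction yourself. To test attribution, restore S100A10 during S100A11 knockdown and try a second shRNA.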